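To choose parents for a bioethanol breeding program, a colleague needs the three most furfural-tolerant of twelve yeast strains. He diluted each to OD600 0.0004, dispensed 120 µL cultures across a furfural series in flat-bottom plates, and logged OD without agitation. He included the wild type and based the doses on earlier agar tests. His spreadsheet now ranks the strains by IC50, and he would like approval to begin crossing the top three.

The crosses should wait, because this ranking may partly reflect where cells landed. At such a low density, settled yeast grow as scattered microcolonies. The light path covers only some of them, so equal populations can give unequal ODs, however small the calculated error in founder number. The gaps probably bias readings downward as well, although the size of that bias is poorly known. These errors feed into each IC50 and could reorder similar strains.

He should repeat the assay on continuous lawns, as follows.

1. Establish the inoculum, which matters most. Using log-phase cultures measured in a standard spectrophotometer, test several final densities around OD600 0.01 in at least quadruplicate. Take the thinnest whose curves coincide and whose floors are evenly covered, since 0.01 is not a universal threshold.
2. Prepare ten twofold furfural dilutions, descending from a final concentration twice that used on agar. Give every strain untreated wells.
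3. Combine 100 µL each of double-strength cells and double-strength furfural, with three to six gentle pipette strokes. The full 200 µL limits the mounding that 120 µL invites.
4. Record OD every 15–30 minutes, leaving agitation off to avoid clumps.
5. Check the bottoms the next day, including furfural wells with growth. Add cells if colonies are distinct, increase volume or read less often if there are mounds, and mix more gently and completely if centers are hollow.
6. Use the single time when untreated wild type ends exponential growth, usually 16–20 hours. Express each OD as a fraction of the same strain's untreated control.
7. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is that fraction, x is log10 concentration and H is the slope. Growth-rate fits can conceal differences because heavily inhibited wells provide no usable rate.

He can then select parents, remembering that a one-day test may overlook small advantages. If tolerance might depend on oxygen, he should check the finalists in shaken flasks.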